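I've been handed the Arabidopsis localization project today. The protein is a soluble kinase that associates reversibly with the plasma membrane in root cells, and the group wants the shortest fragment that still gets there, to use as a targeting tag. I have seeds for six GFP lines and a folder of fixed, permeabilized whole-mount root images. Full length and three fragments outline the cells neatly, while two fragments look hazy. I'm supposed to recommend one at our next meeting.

The usual move would be to pick the shortest fragment with a neat outline, but permeabilization may have emptied the cytosol and left a trace of bound protein looking excellent. I could end up choosing a tag that leaves nearly all its cargo soluble. The hazy lines don't reassure me, since equally weak binders can look different once fixed. They might even target well and have lost that during processing.

So I need living roots with comparable, low expression. I'll label the plasma membrane briefly with FM4-64 and image before much dye is internalized, keeping the cytosol measurable and the edges unsaturated. The dye alone will define my mask. For 20–30 cells per line, across several seedlings, I'll subtract background and take 100 × summed GFP in the mask / summed GFP in the cell.

Vacuoles push cytosol against the membrane, so I want a free GFP line as well as full length for comparison.

The evidence on fixation is mixed and may not carry over to roots. I'll check each line both ways and base my recommendation on the live share.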